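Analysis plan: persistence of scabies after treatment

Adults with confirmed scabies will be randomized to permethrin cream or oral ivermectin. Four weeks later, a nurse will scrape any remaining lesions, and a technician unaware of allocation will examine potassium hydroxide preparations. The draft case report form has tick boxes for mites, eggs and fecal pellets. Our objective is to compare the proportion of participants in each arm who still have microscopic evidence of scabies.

We will add two boxes before enrolment, because slides holding only cut mites or hatched shells would otherwise pass as clear. "Mite fragments" will cover detached mouthparts, body pieces and legs. "Eggshell fragments" will cover split shells, single halves, slivers and scraps. Technicians will learn these from reference images.

For each arm, we will divide participants with any accepted finding by participants assessed. We will repeat the comparison using the original three boxes, and again without positives resting solely on slivers or scraps. Remnants alone will not be taken as proof of living mites.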